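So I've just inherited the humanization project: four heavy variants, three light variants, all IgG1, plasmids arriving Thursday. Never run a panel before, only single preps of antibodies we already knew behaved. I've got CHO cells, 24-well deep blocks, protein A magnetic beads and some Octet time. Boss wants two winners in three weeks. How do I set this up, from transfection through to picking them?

Express all 12 combinations in duplicate, alongside the chimeric parent and a mock. Find the parent plasmids and expand your cells now.

1. On Thursday or Friday, transfect 2.5 mL per well, typically with 0.8 to 1 µg DNA per mL at 1:2 heavy to light. Use breathable seals and your kit's deep-well shaking speed.
2. Harvest around day 7 and measure titres on protein A sensors.
3. Purify on the beads, elute at pH 3.0, neutralize immediately and exchange into PBS. Check A280, SDS-PAGE (reduced and nonreduced) and analytical SEC. An occasional heavy variant is secreted as a dimer without light chain, which binds protein A and inflates the titre. If you see a clear nonreduced band near 100 kDa, check it by intact mass, and retry at 1:5 or favour another variant.
4. On days 9 to 11, load antibodies lightly onto anti-human Fc sensors. Run monomeric antigen, to avoid avidity, at five concentrations spanning 0.1 to 10 times the parent's KD, plus a buffer reference.
5. By day 12, retransfect the best four at 30 mL. Meanwhile, measure melting temperatures and check the CDRs for glycosylation, deamidation and isomerization motifs.
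6. On days 19 to 21, purify and confirm binding, SEC and, if possible, function.

Pick two within about threefold of parental affinity, correctly assembled, above 95% monomer and expressing reasonably, breaking ties on stability and humanness. Favour different heavy chains so one hidden flaw can't sink both.

If you have room, also pair each variant with its parental partner chain. Should everything bind poorly, you'll already know which chain needs back-mutations.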